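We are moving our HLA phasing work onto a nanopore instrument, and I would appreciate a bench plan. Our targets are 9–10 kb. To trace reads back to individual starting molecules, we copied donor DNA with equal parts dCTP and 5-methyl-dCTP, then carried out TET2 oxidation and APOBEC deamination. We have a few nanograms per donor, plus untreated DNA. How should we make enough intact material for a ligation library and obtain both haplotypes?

The key is to supply 5-methyl-dCTP again when you amplify. Converted DNA of this length can give almost no intact product with plain dNTPs, yet amplify well with the analogue present. That difficulty arises before sequencing, so changing instruments does not remove it. Methyl-C pairs with G, leaving your molecular labels intact.

1. Pick a long-range polymerase that copies through uracil and accepts 5-methyl-dCTP, ideally one sold without premixed nucleotides. Use primers whose sites either resist conversion or convert predictably.
2. Assemble 50 µl containing template, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Start with **100 µM 5-methyl-dCTP and 100 µM dCTP**, alongside 200 µM each of dATP, dGTP and dTTP.
3. Prepare a matching tube with 200 µM dCTP and no analogue. The rescue rests on limited, qualitative evidence, so test it with your enzyme and loci.
4. Heat to 94 °C for two minutes. Cycle at 94 °C for 15 seconds, your annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes, adapting to the enzyme. Methylated products may require stronger denaturation.
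5. Withdraw gel samples between cycles 15 and 30, and adopt the lowest count giving sufficient full-length DNA. If bands are weak, adjust the methylated fraction first and extension temperature second.
6. Sequence a small amount before committing every donor. The product is artificially methylated, which may disturb basecalling, so check accuracy at known positions.
7. Confirm roughly 40–60% cytosine conversion, group reads by pattern to count templates, and remove chimeras that switch haplotype partway along.
8. Sequence the untreated DNA to recover the original bases. Build each haplotype from ten or more templates, since each carries around seven substitutions per 10 kb.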